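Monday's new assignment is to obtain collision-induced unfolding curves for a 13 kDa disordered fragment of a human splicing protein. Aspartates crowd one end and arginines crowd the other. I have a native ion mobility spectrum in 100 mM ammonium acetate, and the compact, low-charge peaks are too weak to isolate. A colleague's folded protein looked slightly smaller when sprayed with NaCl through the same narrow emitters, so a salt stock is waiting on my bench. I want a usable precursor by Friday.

What holds my fragment together? Probably its two ends attracting, which NaCl would screen. The chain would open before spraying and yield extended, higher-charge ions, with sodium adducts doing little to compensate. Even my ammonium acetate contributes 100 mM to I = ½Σcᵢzᵢ². So I should go down to about 20 mM, with no NaCl. The evidence is slim and does not cover unfolding curves, so I will compare both buffers across every charge state at matched, gentle settings. Then I will isolate a strong, low-charge peak that actually measures as compact.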